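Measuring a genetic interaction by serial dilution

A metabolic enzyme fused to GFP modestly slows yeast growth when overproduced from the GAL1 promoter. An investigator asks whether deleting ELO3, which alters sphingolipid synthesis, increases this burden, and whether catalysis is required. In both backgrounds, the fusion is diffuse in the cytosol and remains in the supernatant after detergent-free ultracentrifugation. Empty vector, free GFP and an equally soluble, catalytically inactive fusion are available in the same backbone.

The enzyme stays off membranes in both strains, and this settles the choice of controls. When an overproduced protein is destined for the plasma membrane, a sphingolipid defect can cause puncta and toxicity merely because of that destination. Even GFP behaves this way once anchored there, which makes anchored GFP essential for interpreting a protein such as α-synuclein. This enzyme adds no cargo to membrane trafficking. Free GFP already provides an inert protein in the same compartment, so the standard procedure is sound.

1. Transform wild-type and elo3Δ cells with each of the four plasmids. Pick at least three independent transformants for every combination.

2. Grow them in selective raffinose medium, so that the constructs remain uninduced before the assay.

3. Adjust the cultures to equal density and prepare fivefold serial dilutions. Spot equal volumes on selective glucose and galactose plates. The glucose plates check that comparable numbers of viable cells were applied.

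4. Incubate at 30 °C for about three days. Photograph the plates under identical conditions, and quantify growth at a common dilution that has not saturated.

5. Induce parallel liquid cultures for about six hours and compare protein abundance by immunoblotting. Higher expression in the mutant could otherwise be mistaken for greater sensitivity.

6. For each plasmid, divide elo3Δ growth on galactose by wild-type growth on galactose. The empty-vector ratio gives the cost of the deletion itself, and the free GFP ratio includes the cost of making an extra cytosolic protein.

7. Compare the enzyme's ratio with these values across transformants, and then with that of the inactive fusion.

A ratio consistently below that of free GFP shows that the deletion sensitizes cells to the enzyme. If the inactive fusion is equally abundant but behaves like free GFP, the added burden depends on catalytic activity. If all the ratios agree, report that no interaction was detected.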